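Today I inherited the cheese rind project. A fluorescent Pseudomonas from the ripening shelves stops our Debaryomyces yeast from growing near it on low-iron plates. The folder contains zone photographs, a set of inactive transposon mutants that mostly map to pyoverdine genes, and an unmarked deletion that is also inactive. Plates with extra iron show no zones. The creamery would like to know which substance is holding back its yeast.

A quick reply of "pyoverdine" could blame the pigment for another molecule's work. Anything that depends on pyoverdine enzymes or signalling might disappear in these mutants, and iron would remove it too by repressing the pathway. The folder really holds one observation made several ways.

My priority is to put pure pyoverdine in front of the yeast. I will load filtered supernatant on C18, rinse with water, elute with 70% acetonitrile and dry off the solvent. Other metabolites can come along, so I need an HPLC purity check. Then I will measure how much the bacterium makes and test doses below, at and above that level on the original agar, including iron-saturated pigment and a solvent blank.

Next I will try to get pigment without inhibition. That means measuring both in glucose minimal and casamino acids media, and checking whether any inactive mutant still makes pyoverdine. The insertions outside the pyoverdine genes deserve a close look. Plenty of pigment with no zone would argue that it is not enough. All extracts go on one assay agar, because the medium may change the yeast's sensitivity.

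I will then extract cells and supernatant from the active medium with ethyl acetate, saving the water layer, which retains pyoverdine. The reversed-phase gradient must reach 100% acetonitrile and stay there, or very hydrophobic compounds could remain on the column. Every fraction gets assayed, with the deletion strain processed alongside.

Finally, I will delete other candidates, such as lipopeptide genes. A reduced zone that persists would suggest several contributors.

I can name pyoverdine if realistic doses match the zone and activity purifies with it. If iron loading then removes the effect, iron withholding is supported. That mechanism is common, and evidence for the alternative is thin, so I must check our own strain. Meanwhile, the creamery hears that an unidentified substance requires this pathway and low iron.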